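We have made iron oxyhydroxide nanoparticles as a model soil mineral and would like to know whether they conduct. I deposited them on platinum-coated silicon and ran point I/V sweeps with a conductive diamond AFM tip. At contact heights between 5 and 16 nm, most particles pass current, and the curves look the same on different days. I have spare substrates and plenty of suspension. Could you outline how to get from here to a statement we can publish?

Your claim depends chiefly on finding the height at which known insulators stop showing current in your instrument. Although 5 to 16 nm is beyond tunnelling range, leakage can resemble conduction up to about 20 nm, even in dry samples with repeatable curves. Evidence across labs is mixed, and some setups lose the current within a few nanometres for reasons not established. Check your own as follows.

1. Deposit insulating vaterite and conducting gold particles on your spare substrates, covering your sample's heights and extending beyond 20 nm. Vacuum-dry them and the sample overnight. Measure in a dry atmosphere, keeping the tip type and settings constant.

2. Take about 100 sweeps on bare platinum to establish the largest conductance you can measure.

3. Find particles in non-contact mode, lifting the tip between points. Log h = z(tip in contact) − z(substrate) for each sweep. Diameter can greatly overstate this gap.

4. Fit G = dI/dV near zero bias, and graph G against h for all three materials.

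5. Identify the height above which vaterite gives only noise while gold remains high. Attribute slopes to your mineral only above this cutoff. If tall vaterite still conducts, look for adsorbed water or contamination.

6. If your particles are too low, prepare thicker, continuous pieces of the same mineral. Use topography to exclude loose piles, whose poor contacts can produce false negatives.

Clear slopes above the cutoff justify a qualitative claim of conduction, though they give neither an absolute conductivity nor the identity of the carriers. Conduction in thick pieces is only supporting evidence for individual particles. If every point lies below the cutoff, state that you detected current that could not be separated from tip–substrate leakage, and leave open whether the particles conduct or insulate.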